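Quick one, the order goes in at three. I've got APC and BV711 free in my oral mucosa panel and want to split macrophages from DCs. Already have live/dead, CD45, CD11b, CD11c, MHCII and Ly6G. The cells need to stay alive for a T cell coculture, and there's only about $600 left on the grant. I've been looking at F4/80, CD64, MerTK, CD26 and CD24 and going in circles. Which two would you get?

Get CD64 in BV711 (clone X54-5/7.1) and CD24 in APC (clone M1/69). Oral macrophages and DCs overlap in CD11c and MHCII, and at least in the tongue, Langerin+ DCs are also CD64-high. Their high CD24 lets you keep them out of your macrophage wells, where they could drive T cell responses. Swapping the colors is fine if stock dictates, and two small vials should fit your budget.

Gate live CD45+ Ly6G-negative singlets, and first take CD11c+ MHCII+ CD24-high cells as DCs regardless of CD64. From the rest, take macrophages as CD64+ CD24-low and other DCs as CD64-negative CD11c+ MHCII-high. CD64 can be dim, so titrate on digested mucosa and run FMOs for both. Check CD24 on spleen with and without your digestion to confirm that it survives the enzymes.

CD26 is a good positive marker for conventional DCs, but Langerhans cells can be CD26-low. F4/80 also stains eosinophils and some DCs, while MerTK largely duplicates CD64 and can suffer during digestion.

CD64 and CD24 are both surface stains, so they suit a live sort. Use a 100 micron nozzle, keep azide out of the sort buffer, and collect into cold medium with serum for the coculture.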